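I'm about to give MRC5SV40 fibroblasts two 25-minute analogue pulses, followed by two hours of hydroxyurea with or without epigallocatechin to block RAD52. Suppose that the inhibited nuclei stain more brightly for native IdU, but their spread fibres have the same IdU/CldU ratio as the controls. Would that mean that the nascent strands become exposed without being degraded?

You couldn't conclude that. In these cells, RAD52 inhibition leaves conventional tracts looking intact, while an S1 nuclease protocol shows MRE11-dependent shortening. S1 probably digests a surviving nascent strand that preserves the apparent length, though it could be cutting at gaps.

Prepare both cultures by direct spreading, buffer-only mock digestion and S1 digestion (permeabilised cells, 20 U/mL, 37°C, 30 minutes). If inhibited tracts fall below controls only with S1, your spreads were missing single-stranded DNA. If they also fall in the mock, suspect handling. Base your verdict on that comparison.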